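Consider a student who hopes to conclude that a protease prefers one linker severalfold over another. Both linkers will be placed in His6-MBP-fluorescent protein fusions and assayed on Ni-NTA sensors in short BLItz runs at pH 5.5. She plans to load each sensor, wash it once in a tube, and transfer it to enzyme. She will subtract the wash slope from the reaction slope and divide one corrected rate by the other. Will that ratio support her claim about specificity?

It will not, because the ratio depends on a background measured at the wrong stage. With these substrates, signal falls moderately in a first tube wash and stops falling in a subsequent drop wash. The first slope is thus a poor guide to later drift. Subtracting too much takes proportionally more from the slower substrate, which can inflate the preference or make a cleavable linker seem resistant. Omitting controls is no solution, since any substrate that does wash off looks like cleavage.

She should collect the rates as follows.

1. Load each purified substrate at 14 µM for 60 seconds in a 4 µL drop, and check that the loading signals are similar.
2. Wash for 60 seconds in a 250 µL tube.
3. Wash for 30 seconds in a 4 µL drop of reaction buffer. Add a further wash with matching DMSO if the reaction contains it.
4. Record proteolysis in a 4 µL drop, using the same enzyme concentration for both linkers.
5. Take a buffer blank and an inactive or fully inhibited enzyme control through the same sequence for each substrate.
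6. Confirm that the controls are nearly flat, and fit slopes over the same early interval, excluding transfer jumps.

The sequence should be copied whole, because the flattening may come from the drop itself or from loosely bound protein having already left. It applies to short runs at room temperature and 2200 rpm, in acetate-phosphate buffer with 2 M NaCl and 5% glycerol.

If her conditions differ, or she wants to use tubes throughout, she can pass a loaded sensor through enzyme-free buffer in a tube, a drop, a fresh tube and a fresh drop, for 60 seconds each. A decline that returns in the second tube and stops again calls for drops. A flat second tube permits either vessel. If the drops decline too, she should subtract a matched blank and try a pH above 6, provided the enzyme tolerates it.

She should then calculate the ratio from replicated reaction slopes, each judged against its own matched controls.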